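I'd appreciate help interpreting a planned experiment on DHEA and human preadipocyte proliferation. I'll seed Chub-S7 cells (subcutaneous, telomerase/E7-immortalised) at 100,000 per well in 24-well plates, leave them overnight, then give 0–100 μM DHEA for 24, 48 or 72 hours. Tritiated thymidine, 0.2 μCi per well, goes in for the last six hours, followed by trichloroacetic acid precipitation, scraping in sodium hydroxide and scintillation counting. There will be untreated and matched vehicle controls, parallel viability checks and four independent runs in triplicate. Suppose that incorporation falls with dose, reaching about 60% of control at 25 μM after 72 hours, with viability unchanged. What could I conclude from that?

Your counts will reflect how many cells are making DNA during the last six hours, how fast they make it, and how well the label enters their nucleotide pool. DHEA can inhibit glucose-6-phosphate dehydrogenase, so it could disturb that pool. However, it would have to cut labelling of new DNA by about 40% to explain your result, and reduced nucleotide synthesis would tend to increase reliance on the added thymidine. A pure labelling artefact is therefore unlikely.

Immortalisation is also worth considering, because E7 disables much of the Rb checkpoint. To overturn the wider interpretation, it would have to create a sensitivity that normal preadipocytes lack. Weakening that checkpoint is more likely to blunt a growth-inhibitory response, so this limits how far you can transfer the effect size without undermining the finding in this line.

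Your seeding density is roughly 50,000 cells per square centimetre, so the wells may be confluent well before 72 hours. Crowding would usually slow the controls first and shrink the difference. It could produce your pattern only if DHEA made cells reach confluence sooner, which would show as increased incorporation at 24 hours.

You could reasonably conclude that DHEA dose-dependently inhibits DNA synthesis in Chub-S7 cells, by about 40% per well at 25 μM and 72 hours relative to vehicle, consistent with slowed proliferation without detectable killing. That does not mean 40% fewer cells, nor does it identify a receptor or the point of arrest. Cell counts and EdU with DNA-content staining would define the growth effect. Because 25 μM is roughly a thousand times circulating unconjugated DHEA, describe the effect as pharmacological, and confirm it in primary preadipocytes before extending it to normal adipose tissue.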